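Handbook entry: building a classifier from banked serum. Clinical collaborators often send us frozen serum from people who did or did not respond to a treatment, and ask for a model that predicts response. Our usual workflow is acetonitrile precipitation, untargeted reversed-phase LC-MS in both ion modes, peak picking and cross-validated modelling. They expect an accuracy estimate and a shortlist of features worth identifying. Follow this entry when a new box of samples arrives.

1. Settle the extraction first, because modelling cannot recover signal thrown away at the bench. Plain acetonitrile can yield faint, noisy features, perhaps because carrier proteins drag bound metabolites down.
2. **Take the serum to 1% (v/v) formic acid before adding solvent.** Mix 45 µL with 5 µL of 10% aqueous acid, vortex for 30 seconds, and ice briefly for a uniform time. This boosts both polarities and mainly steadies positive mode. Lower doses are insufficient, and acidifying afterwards is too late.
3. Vortex with 200 µL of cold acetonitrile, chill for 30 minutes, and spin cold at 16,000 × g for 15 minutes to pellet protein. Include blanks and pools so that controls match.
4. Rehearse on five pool aliquots with acid and five without, since gains are not established across laboratories. Keep the acid if peaks grow, more features have CVs under 30% and 5%, and key analytes hold up. Some amino acids may drop.
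5. Extract the entire cohort one way, because the shortlist depends on the preparation. Then model, selecting features within each training fold to avoid inflating accuracy.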